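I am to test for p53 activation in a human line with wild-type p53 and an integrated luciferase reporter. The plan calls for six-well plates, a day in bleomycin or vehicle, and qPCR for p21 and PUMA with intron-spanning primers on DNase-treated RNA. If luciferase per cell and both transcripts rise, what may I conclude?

Genomic DNA contamination comes to mind first, but the DNase and primers answer that. I also notice that my second assay leans on the same process as my first, so one fault might deceive both. Secretion reporters released from a common tether have that weakness, since sluggish release could make them all suggest slow export.

Here the fault would be histone eviction. Some intercalators activate this kind of reporter without p53, and at least one induces native targets. Labs disagree about it, so with doxorubicin I would check matched knockouts.

But I am using bleomycin, which cuts DNA while leaving nucleosomes intact. It is the very control I would choose for a p53-dependent response. I'll proceed as planned and, if the signals rise, report p53 activation.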